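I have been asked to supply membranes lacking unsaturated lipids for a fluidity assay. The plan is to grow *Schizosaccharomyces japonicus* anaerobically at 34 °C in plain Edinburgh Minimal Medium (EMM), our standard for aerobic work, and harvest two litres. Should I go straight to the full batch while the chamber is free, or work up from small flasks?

Unsaturated fat from the medium would be the usual concern, but plain EMM contains none.

What bothers me is staking a whole preparation on growth that I know only from other people's setups. Such results can depend on unrecognised local conditions, and cells that stall retain material from their earlier life. Mine could divide a few times on reserves, give a modest pellet, and still contain unsaturated lipids made in air. I would hand over the wrong membranes.

This yeast can grow anaerobically at about its aerobic rate in EMM at 37 °C without added sterols, but laboratories disagree about EMM, and nobody knows why. So I will start small, at 34 °C in our chamber. I will take an anaerobic EMM preculture to the end of exponential phase, reinoculate, and follow that second culture. Yeast extract with supplements (YES) will be my positive control, with aerobic flasks of both media. If anaerobic EMM alone fails, I will scale up in the tested buffered, supplemented yeast nitrogen base medium.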